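When are three negative results no better than one? Yeast growing next to a killer strain may show no clear zone, no death staining and no fall in colony count, yet respond with a late halo of elongated cells. Each test looks only for harm to growth or survival. Negatives accumulate little weight when they overlook the same thing.

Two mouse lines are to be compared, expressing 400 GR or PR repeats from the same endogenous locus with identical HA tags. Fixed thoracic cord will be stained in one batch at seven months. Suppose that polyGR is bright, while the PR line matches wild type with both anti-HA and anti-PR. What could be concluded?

These negatives also have a common limit, for each sees only epitope that is sufficiently exposed in a section. Calling the line a non-expresser would be like calling the yeast a non-responder.

The result would show only that polyPR was not stained. Long polyPR can be expressed with exactly this appearance, for unresolved reasons, although short, overexpressed polyPR stains in nuclei. Measure transcript using sequence common to both alleles, and run a polyPR sandwich immunoassay on unfixed cord extracted with 2% SDS. If lysate exceeds wild-type background, report the protein as expressed with unknown localization, and continue phenotyping.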